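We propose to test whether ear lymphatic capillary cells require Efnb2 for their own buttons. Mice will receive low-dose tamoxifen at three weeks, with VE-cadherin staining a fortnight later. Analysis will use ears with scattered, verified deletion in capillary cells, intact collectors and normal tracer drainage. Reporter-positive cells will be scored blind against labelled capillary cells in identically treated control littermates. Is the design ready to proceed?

Review: The authors would infer a local function from a local defect in a connected network. That inference fails when the cells could be reacting to injury farther along their drainage route. Severely disrupted collectors can disorder buttons even in capillaries that retain the gene, probably by compromising outflow.

That explanation requires a damaged collector, however, and these ears will have sound collectors and working drainage. Abnormal buttons in the scattered deleted cells would therefore support a cell-autonomous requirement.

I recommend proceeding as written, measuring button length, spacing and orientation against the control ranges and summarizing the results per mouse.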